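"Reversible," you might write, on seeing an inhibited enzyme recover when you dilute it after an hour. But leave the same mildly reactive compound with the enzyme for twelve hours, and activity may hardly return. Probably it binds quickly and forms its permanent bond only much later.

"Useless," you might write of a tumor antigen, on finding no killer T cell response in mice ten days after vaccination. That is when responses to the viral carrier peak. The response to the antigen can keep building for weeks, possibly because it starts from very few cells.

The mechanisms are unrelated, but each verdict uses a timetable made for fast cases, and turns "not yet" into "never". Let's take that into neurophysiology.

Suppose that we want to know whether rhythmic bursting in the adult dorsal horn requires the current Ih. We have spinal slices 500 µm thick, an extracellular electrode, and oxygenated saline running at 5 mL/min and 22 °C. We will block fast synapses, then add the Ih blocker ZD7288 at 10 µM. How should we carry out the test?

Somebody has to decide when to count the bursts, just as somebody chose when to dilute the enzyme or sample the mice. Our fast cases are thin, warm slices, where 10–20 minutes is customary. Our slow case is a neuron buried in cool tissue, which the drug probably takes longer to reach. Count early, and we may write "resistant" beside a cell that is bursting on its remaining Ih.

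How long, then? No analogy will tell you. For these slices, the limited evidence puts almost complete block at 70–90 minutes, so even an hour can fall short. Apply ZD7288 for 90 minutes, and compare the last five with the last five in synaptic blockers alone. Better still, time the block yourself. Voltage-clamp a few neurons at the same depth, temperature and flow, step from about −60 to −130 mV for 1.5 seconds, and measure steady-state minus instantaneous current. When that difference settles near zero, you have your exposure.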